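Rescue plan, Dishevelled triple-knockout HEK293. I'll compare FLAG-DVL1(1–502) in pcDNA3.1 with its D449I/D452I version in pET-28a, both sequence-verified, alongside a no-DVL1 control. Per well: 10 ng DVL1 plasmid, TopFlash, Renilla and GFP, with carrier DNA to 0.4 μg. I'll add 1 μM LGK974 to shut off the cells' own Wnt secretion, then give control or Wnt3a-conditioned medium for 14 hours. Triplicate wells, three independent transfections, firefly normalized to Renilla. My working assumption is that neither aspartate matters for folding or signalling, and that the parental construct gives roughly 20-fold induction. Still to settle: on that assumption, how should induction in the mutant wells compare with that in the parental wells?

A plasmid only makes protein if the host can read its promoter. pcDNA3.1 uses the CMV promoter, which is very active in HEK293 cells. pET-28a is a bacterial expression vector whose insert is transcribed by T7 RNA polymerase, which these cells lack. Sequence verification confirms the mutations but does nothing to get them expressed.

Could equal DNA doses give different enough protein levels to matter? A modest difference between two constructs in the same backbone might be tolerable, but here the mutant wells will contain essentially no DVL1. With all three endogenous Dishevelleds gone, nothing will relay the Wnt3a signal.

I should therefore expect roughly 1-fold induction in the mutant wells, like the no-DVL1 control, against roughly 20-fold in the parental wells, even if both aspartates are entirely dispensable. GFP and Renilla will look normal because they come from separate plasmids, and all three transfections will reproduce the failure. It would look convincingly like a loss-of-function mutation.

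Before running this, I'll move the D449I/D452I insert into the same pcDNA3.1 backbone, with the same FLAG tag and Kozak sequence, or make the substitutions directly in the parental plasmid. I'll then compare expression by anti-FLAG blot, scaling up the wells if 10 ng gives too little to detect. With matched expression, my assumption predicts about 20-fold induction for both, and a shortfall would then say something about the aspartates.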